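Glance at a confocal image of a myelin sheath that has lost its axon, and you might declare it broken into pieces. Yet two-photon imaging can show thin membrane joining such pieces, probably too faint for the confocal to detect. Healthy sheaths give no warning, because only the damaged ones dim. Any measurement can mislead this way if the change being studied also reduces visibility.

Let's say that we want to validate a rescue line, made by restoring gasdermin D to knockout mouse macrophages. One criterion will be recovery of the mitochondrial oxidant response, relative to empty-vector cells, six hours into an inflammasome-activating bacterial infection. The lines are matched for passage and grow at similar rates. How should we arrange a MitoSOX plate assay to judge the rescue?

Here, success itself damages the objects that we measure. When the strongest responders lose their signal, what remains understates the response. Empty-vector cells correspond to the healthy sheaths, and are recorded faithfully. Rescued cells regain the ability to rupture, and vanish from the total as the thin membrane vanishes from the image. We could discard a line because it works.

A more sensitive instrument won't restore burst cells, so our remedy has to act earlier. We need a particular piece of cell biology: glycine holds off rupture while gasdermin pores stay active. Plate both lines, infected and uninfected, with and without 5 mM glycine. Include wild type as a benchmark. Supply glycine an hour ahead and throughout staining, washing and reading. Sample supernatants before staining, and confirm that it lowers lactate dehydrogenase release to about the empty-vector level. Only then judge the rescue, which should show as a higher oxidant signal than empty vector in the glycine wells.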